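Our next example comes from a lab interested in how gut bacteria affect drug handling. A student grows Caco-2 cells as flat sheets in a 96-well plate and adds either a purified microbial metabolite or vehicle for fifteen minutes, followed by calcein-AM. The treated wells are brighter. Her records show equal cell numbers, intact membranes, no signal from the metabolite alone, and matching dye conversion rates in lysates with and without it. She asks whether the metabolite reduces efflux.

Before answering, recall when brightness misleads us. In an animal, microbial colonization can drive up carboxylesterases as well as P-glycoprotein. Since those enzymes turn calcein-AM into its fluorescent product, colonoids from that animal may shine more despite having more transporter. If their apical surfaces point inward, they also hold on to what they export. Such images cannot tell you which way pumping changed.

Now look at what this student has. She treated one cell line briefly, and dye conversion is the same in both conditions. Her cells pump into the open medium. Neither difficulty applies, so she can take the extra fluorescence as evidence of reduced efflux.

She should go ahead with the ordinary analysis. She runs a concentration series beside vehicle wells and wells given a fully inhibiting dose of tariquidar. For each concentration, she subtracts the vehicle signal, divides by the difference between tariquidar and vehicle, and multiplies by 100. That gives percent inhibition relative to her reference blocker, which she plots against concentration to estimate potency.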